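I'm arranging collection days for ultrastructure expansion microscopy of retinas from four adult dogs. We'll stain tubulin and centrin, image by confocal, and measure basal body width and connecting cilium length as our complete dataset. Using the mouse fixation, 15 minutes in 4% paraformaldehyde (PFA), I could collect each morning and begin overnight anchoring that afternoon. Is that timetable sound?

You are borrowing a quick fixation from another species, which can cause trouble when some part of the new specimen needs more support to survive processing. In dogs that part is the outer segment, which ends up broken and swollen, probably because its membrane layers are poorly stabilised. Anyone imaging it should allow 3 hours in 4% PFA plus 24 hours in 2%, a schedule that preserves it better and still permits full expansion.

Your measurements, though, are confined to the basal body and connecting cilium. Both are adequately preserved by brief fixation in dog retina, so an extra day would buy you nothing you need. Book the four mornings, fix for 15 minutes, and start anchoring at 37°C on the same day as you intended.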